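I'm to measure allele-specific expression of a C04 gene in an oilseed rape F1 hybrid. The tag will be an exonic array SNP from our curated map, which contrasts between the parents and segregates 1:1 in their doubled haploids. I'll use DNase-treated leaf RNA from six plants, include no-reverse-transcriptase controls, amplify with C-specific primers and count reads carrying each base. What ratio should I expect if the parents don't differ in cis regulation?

Genomic DNA carry-over is the obvious worry, but the DNase and controls cover it. Less obviously, my expected ratio assumes two versions of one thing, on the word of an instrument that may also respond to a closely related thing. Such an instrument can turn "present or absent" into "type one or type two", and inheritance won't expose the error, because both kinds of difference segregate alike.

With a C04 copy from each parent, I expect about 50:50. But if one parent's array call really comes from the A homoeologue, the hybrid may have just one C copy. My specific primers would then give essentially 100:0 in all six plants, and I would announce complete silencing of an allele that doesn't exist.

In rape, a SNP with contrasting parents and a 1:1 split can lie within a segment that one parent has lost. The probe probably reads the homoeologue, although that explanation is inferred, and I have no figure for how common this is.

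Before growing anything, then, I'll establish that both parents have the gene. I'll get the array calls as they stood before curation, line them up by position, and look for neighbours that drop out together in one parent and the same half of the lines. I'll also amplify parental DNA with primers fitting both subgenomes and Sanger sequence across bases that separate A from C. If one parent shows only A peaks, I'll investigate a loss instead of regulation. If both show double peaks, I'll confirm that their C copies differ at the tag and use 50:50 as my expectation.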